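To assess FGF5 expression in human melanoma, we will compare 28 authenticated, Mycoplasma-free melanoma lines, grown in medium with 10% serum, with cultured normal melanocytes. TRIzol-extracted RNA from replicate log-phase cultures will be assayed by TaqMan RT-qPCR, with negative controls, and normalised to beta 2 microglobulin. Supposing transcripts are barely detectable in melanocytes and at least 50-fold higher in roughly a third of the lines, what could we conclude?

Let's follow a melanoma cell up to harvest. It is attached, dividing and bathed in 10% serum, while our melanocyte is probably in a specialised medium with its own mitogens. Growth factors can induce FGF5, so could we simply be seeing a response to serum? That might shift the baseline between the two cell types. But all 28 lines see serum, and only about a third reach these levels, so serum alone does not explain the pattern. A recent feed could cause a transient pulse, but it would have to affect the same lines selectively across replicate cultures, which is unlikely.

Next, the cell leaves the incubator, loses its medium and meets TRIzol. It has a few minutes of cooling and disturbance, after which transcription and RNase activity stop. That is far too little time for a plausible 50-fold change, so we are measuring essentially its log-phase state.

Now we divide by beta 2 microglobulin, which some melanomas reduce or lose. Less reference transcript would inflate apparent FGF5. To create the entire effect, though, it would have to fall about 50-fold, or 5.6 cycles, in each high line. An occasional line might do that, and we would see it immediately in the raw Ct values at equal RNA input. Ordinary variation of a few-fold could move borderline lines, but would not erase the high group.

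So we can conclude that FGF5 mRNA is strongly overexpressed in a subset of melanoma lines, roughly nine or ten of the 28, relative to cultured normal melanocytes. Because the melanocyte signal is near the detection limit, we should treat the exact fold values as approximate. This makes those lines good candidates for follow-up, while protein secretion, growth dependence and frequency in patients' tumours remain separate questions.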